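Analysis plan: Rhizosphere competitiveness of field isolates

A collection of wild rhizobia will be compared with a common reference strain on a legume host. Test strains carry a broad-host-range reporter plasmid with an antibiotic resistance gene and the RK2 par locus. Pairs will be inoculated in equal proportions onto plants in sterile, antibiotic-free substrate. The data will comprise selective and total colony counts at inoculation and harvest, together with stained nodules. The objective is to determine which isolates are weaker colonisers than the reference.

Strain identity here rests on a plasmid carried by wild hosts without selection. The par locus does not guarantee inheritance in such hosts. Perhaps a quarter may lose the vector, although evidence for that proportion is limited, so every isolate will be checked. Replication cannot remove this bias: at retention r, an equally fit strain yields an index of r/(2−r) when its competitor is obtained by subtraction.

**Retention.** Each marked isolate will be cultured alone for about 20 unselected generations and plated nonselectively, and at least 100 colonies will be patched onto antibiotic. The same assay will be applied to singly inoculated plants harvested alongside the mixtures. The plant value will define r, since retention in culture may not transfer. Competition against the unmarked parent will not substitute for this, as it confounds loss with carriage cost.

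**Counts.** Where r is near 100%, counts will stand. Elsewhere, sensitive colonies from the mixtures will be assigned to strains by specific PCR or genomic fingerprinting. Should typing fail, the test strain will be approximated as R/r and the reference as T − R/r, where R and T are resistant and total counts.

**Endpoint.** The competitive index will be [p/(1−p)]/[p₀/(1−p₀)], using the corrected final share p and initial share p₀. Any correction to p₀ will use retention in the inoculum itself. Strongly affected isolates will be rerun with a chromosomal marker validated against the parent.

**Nodules.** Absent or patchy staining on singly inoculated plants will be flagged as possible loss. In mixtures, unstained nodules will be credited to the test strain only if the reference has its own stable stain marker and no other rhizobia are present. High occupancy with low rhizosphere counts will prompt review, while allowing that the two traits can differ.

**Interpretation.** An isolate will be called weak only if its deficit remains after measured loss is accounted for.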